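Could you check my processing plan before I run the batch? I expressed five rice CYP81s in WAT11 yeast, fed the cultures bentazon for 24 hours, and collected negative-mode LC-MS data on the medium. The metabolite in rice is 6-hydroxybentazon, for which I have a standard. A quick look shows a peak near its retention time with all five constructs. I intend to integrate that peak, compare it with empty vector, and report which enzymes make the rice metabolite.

A hydroxylated product can be drained into a carboxylic acid during a long yeast incubation if it is a primary alcohol. That is a concern when a P450 attacks an aryl methyl group, because a search for the alcohol alone may then find nothing. Your product, 6-hydroxybentazon, is a phenol and cannot take that route, so your plan is right as it stands.

Extract the parent at m/z 239.050 and the product at 255.045, both as [M-H]-. Check that the product matches your standard in retention time and fragmentation, since accurate mass alone will not distinguish positional isomers. Integrate the same window in every replicate and in the empty-vector cultures, and score an enzyme as positive when its signal clearly exceeds that background. There is no need to add aldehyde or acid targets.

If all five pass, report that all five convert bentazon to the rice metabolite in yeast. Present the areas as evidence of turnover, because specific activities would require microsomes with quantified P450.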